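How many kinds of molecule can one band hold?

The protein LC3B runs faster on a gel once it is attached to lipid. In purified reactions, however, a soluble intermediate can run at the same place. Measuring the whole fast band then exaggerates how much protein has acquired lipid.

Antibody Fab fragments should pair a heavy chain with a light chain, but some heavy chains pair with each other. These inactive dimers have nearly the right size and gel pattern, so a mixture passes for pure Fab.

In both cases, an unexpected species borrows the identity of an expected one.

**Exercise**

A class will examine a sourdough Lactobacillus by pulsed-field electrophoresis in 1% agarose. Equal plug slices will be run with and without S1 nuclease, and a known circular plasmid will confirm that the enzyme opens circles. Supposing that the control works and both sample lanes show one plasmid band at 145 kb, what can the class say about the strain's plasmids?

**Solution**

Mobility is again the sole witness, and it cannot separate species that share it. The counterpart of the intermediate or the dimer is a circle near 145 kb, which can sit in the untreated well and join the visible plasmid after S1. The class would undercount, even with perfectly active enzyme.

They may claim at least one plasmid of that size. They cannot yet call it linear, as some circles also band untreated.

They should sequence the strain, prepare replicon-specific Southern probes, and hybridize both lanes with the wells attached. A trapped circle marks the well before S1 and the band afterwards. For topology, they should cut once near the middle of each assembled plasmid. One full-length product means a circle, and two shorter products mean a linear molecule.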